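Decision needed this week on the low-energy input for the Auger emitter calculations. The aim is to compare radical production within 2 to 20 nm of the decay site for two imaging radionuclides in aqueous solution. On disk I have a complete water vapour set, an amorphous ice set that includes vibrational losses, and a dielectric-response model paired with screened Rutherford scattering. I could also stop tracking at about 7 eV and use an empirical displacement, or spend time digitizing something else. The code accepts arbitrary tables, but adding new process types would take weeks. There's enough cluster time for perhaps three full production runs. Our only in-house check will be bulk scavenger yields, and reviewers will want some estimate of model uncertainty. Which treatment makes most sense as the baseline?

I'd use the dielectric-response model as the baseline, stopping at about 7 eV and applying an empirical thermalisation displacement. Radical production at 2 to 20 nm depends mainly on where ionisations and excitations occur, and this is your only option that describes those in the liquid. It also needs no new process types. Sample the displacement from an energy-dependent distribution, since its size, of order 10 nm, is comparable to your scoring range.

The weak point is screened Rutherford scattering, which is unreliable below a couple of hundred eV, where many Auger electrons start. I'd digitize elastic mean free paths derived from liquid microjet data, with their matching angular distributions, for use below 100 eV, and join them to a partial-wave set above. Both are straight table replacements. Convert with σ = 1/(nλ), using n = 33.4 nm⁻³.

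Ice elastic values can randomise direction too slowly for liquid water, so electrons travel too far, especially below 20 eV, and rescaling is unlikely to fix every energy. Results differ between labs, so check each setup, including its displacement, against photoinjection distances below 2.5 eV and the radiolysis separation of about 7 to 8 nm RMS for 8 to 14 eV electrons.

Spend the first production run on that baseline, splitting the histories between both nuclides. For the second, use the ice set over its energy range as a likely long-distance case, keeping its isotropic elastic and inelastic parts together. Enter vibrational losses as extra excitation channels that produce no radicals, if the code allows, and otherwise retain the cutoff and state the omission. Use the vapour set for the third, as a deliberately different case. If subexcitation transport becomes your main interest, pair the ice vibrational losses with liquid elastic data.

Save the positions and energies of electrons as they cross the cutoff. You can then halve and double the displacement without repeating transport. This will strongly affect the hydrated electron profile while leaving initial hydroxyl positions essentially unchanged, so report the species separately.

Present the ratio between nuclides in each radial shell, since shared errors partly cancel, and describe the spread across runs as model sensitivity rather than a confidence interval. If the ranking flips between models, report it as unresolved at that distance. Bulk scavenger yields check the totals but only weakly constrain the profiles.

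Before committing cluster time, run a few thousand decays with each set, sampling complete cascades. Average spectra lose the track overlap that drives recombination near the decay site.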